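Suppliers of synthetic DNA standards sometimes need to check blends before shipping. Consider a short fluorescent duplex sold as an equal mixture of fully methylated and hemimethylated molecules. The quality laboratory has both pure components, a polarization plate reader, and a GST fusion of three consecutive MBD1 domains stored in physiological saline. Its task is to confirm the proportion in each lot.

Make the measurement in 400 mM NaCl, using 1.5 µM fusion and 10–20 nM DNA. Ordinary saline gives a strong but uninformative signal, because near 150 mM this protein scarcely distinguishes the components. High salt probably screens the nonspecific attraction of its repeated domains, while micromolar protein compensates for the weaker binding. Whether competitor DNA could serve instead is untested.

These conditions have not transferred uniformly between laboratories. Before grading lots, read standards containing 0–100% fully methylated duplex after 10–15 minutes. Interpolate unknowns if the line is straight and clearly sloped, and otherwise retune salt and protein together.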